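Microbes embedded in agarose before fluorescent labelling end up against a brighter background, possibly because the gel holds on to dye. Dim cells are then missed, and a water sample appears less active than it really is.

In biochemistry, inhibitors known as molecular tweezers can adhere to the beads used to test them. Effective compounds are overlooked, and the assay favours those that do not adhere. Both errors involve a solid that was assumed to be neutral.

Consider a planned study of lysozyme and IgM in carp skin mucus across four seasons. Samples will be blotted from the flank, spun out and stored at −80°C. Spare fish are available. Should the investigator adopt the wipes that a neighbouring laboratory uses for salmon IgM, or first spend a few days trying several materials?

Blotting also exposes dilute molecules to a vast surface, where weak attractions can accumulate. The wipe takes the place of gel or beads, and either protein might be retained like the dye or inhibitor. It would then read low, perhaps seeming absent in winter. For carp this remains a suspicion.

The pilot is the better choice, because success with one protein does not transfer. Even within salmon mucus, wipes preserve specific IgM but lose complement C5, gauze does the reverse, and cotton loses both, presumably by binding. Spin 300 µL aliquots of scraped carp mucus with each candidate and without any. Select separately for lysozyme and IgM, requiring high, consistent recovery relative to that control.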